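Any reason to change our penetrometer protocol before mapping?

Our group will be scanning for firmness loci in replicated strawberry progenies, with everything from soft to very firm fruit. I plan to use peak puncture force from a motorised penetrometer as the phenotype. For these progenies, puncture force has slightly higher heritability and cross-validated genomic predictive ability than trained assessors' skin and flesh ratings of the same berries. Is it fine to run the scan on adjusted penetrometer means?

Yes, that is a sound choice. The time to worry is when someone replaces assessors with a device simply because its numbers correlate with theirs. In strawberry families with a spread like yours, a non-destructive compression tester can show that agreement and still fail to detect associations found with nine-point skin and flesh scores.

What settles your case is that puncture force holds up on both heritability and predictive ability, on the same berries and in the progenies you intend to map. There is no established general ranking of penetrometers against hand scores, so evidence from your own material is exactly what should decide it. The margin being slight is no obstacle, because the instrument only needs to match the ratings.

You have no reason to reorganise the harvest around hand scoring. Fit your usual mixed model, test date and block, and carry forward the adjusted genotype means, weighted by replication. Then run the scan with puncture force as your primary trait.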